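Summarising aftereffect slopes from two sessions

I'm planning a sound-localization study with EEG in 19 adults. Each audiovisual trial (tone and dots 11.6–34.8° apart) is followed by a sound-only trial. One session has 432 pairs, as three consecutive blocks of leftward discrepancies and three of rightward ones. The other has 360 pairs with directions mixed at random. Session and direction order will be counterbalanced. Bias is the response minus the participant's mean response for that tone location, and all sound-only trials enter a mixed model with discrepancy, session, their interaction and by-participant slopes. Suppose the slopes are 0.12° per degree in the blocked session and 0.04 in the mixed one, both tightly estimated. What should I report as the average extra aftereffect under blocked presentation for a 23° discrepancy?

Let's put the arithmetic on the board first. The slopes differ by 0.08° per degree, so at 23° we have 2.76° in the blocked session and 0.92° in the mixed one, a difference of 1.84°. If that number proved misleading despite counterbalancing and tight estimates, where would we look?

We might start with build-up. Early blocked trials carry less accumulated recalibration, and trials just after the reversal may carry some in the wrong direction. However, each direction runs for 216 pairs, and recalibration typically develops substantially within tens of exposures. If the equivalent of 20 trials per direction contributed no extra effect, the average would sit roughly 10% below the plateau. More importantly, we are asked for the average under blocked presentation, and those trials belong in it. Slow build-up would matter only if we called our number the final, fully adapted effect.

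Next we check whether subtracting each location's mean removes the signal. It would if we centred within one direction, but our mean spans equal amounts of leftward and rightward exposure. It removes a common offset and preserves the separation between directions.

Finally, we have assumed a straight line, whereas the accumulated component might follow direction more than the latest discrepancy's size. Because 23° lies in the middle of our range, the damage is limited. Even a pure step, with evenly used magnitudes, would raise the estimate only to roughly 2.1°, and plotting bias by discrepancy would reveal it.

We should report an average extra aftereffect of about 1.8° toward the visual stimulus for a 23° discrepancy, about 2.8° blocked against 0.9° mixed. We obtain its confidence interval by multiplying the interaction's limits by 23, and describe it as a model estimate averaged over the whole session.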